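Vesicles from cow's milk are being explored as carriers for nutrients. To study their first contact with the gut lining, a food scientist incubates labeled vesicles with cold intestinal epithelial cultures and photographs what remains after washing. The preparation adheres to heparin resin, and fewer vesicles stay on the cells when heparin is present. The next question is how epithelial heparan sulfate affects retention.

Remove the heparan sulfate enzymatically, using an assay that can register a several-fold increase as readily as a loss. Competition is insufficient because heparin, with its denser sulfation, can inhibit vesicles that the natural coating actually holds away. Fibroblast vesicles, for instance, can attach to fibroblasts about two to two and a half times as well once either partner is stripped. Charge repulsion and masked sites are possible, unproven reasons.

Begin with one hour at 37°C in heparinases I and III, at 1.2 and 0.6 milliunits/mL respectively, and titrate until staining shows removal. Select the exposure with a stripped culture, checking that mocks also fit and that the response is proportional from a tenth to fivefold of control. Otherwise, clipped pixels can flatten a real gain. Add equal vesicle numbers at 4°C, measure signal per nucleus, and take the geometric mean of digested-to-mock ratios from independent repeats.

Greater retention points to shielding, and lower retention to anchoring. Reports from different systems disagree, so test milk vesicles directly on each recipient line.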